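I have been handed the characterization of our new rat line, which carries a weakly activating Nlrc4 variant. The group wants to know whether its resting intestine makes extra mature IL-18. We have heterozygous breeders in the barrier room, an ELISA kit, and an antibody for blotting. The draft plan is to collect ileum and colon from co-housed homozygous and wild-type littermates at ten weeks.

What would I conclude if they came out equal? Very little. Commensals induce intestinal IL-18 in both genotypes, and a weak allele could disappear under that background. Sharing cages only makes the background equal. I need to remove it, so that wild-type IL-18 falls while any mutation-driven output can persist.

I will measure serum IL-18 first, since a rise would help justify months of rederivation. Then I will have heterozygous embryos transferred into germ-free foster mothers and intercross the offspring in isolators, checking sterility by culture and 16S PCR. I still need both barrier groups, because the variant might require microbial ligands.

That makes four groups, matched for age and sex. I will assay flushed, whole segments together and normalize to protein. For each segment, my test of masking is the genotype-by-housing interaction: the germ-free mutant-minus-wild-type difference minus the barrier difference. Claiming maturation also requires a stronger cleaved band.

The support for this comes from a single mouse line, so I must confirm that wild-type IL-18 really drops in germ-free rats.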